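A hasty observer, seeing a mouse's brain brighten as it starts running, would credit the whole flash to neurons. Yet through the skull, even a label blind to neural calcium can brighten, possibly because vessels narrow and blood absorbs less light. Tissue can supply the very pattern that an experimenter expects.

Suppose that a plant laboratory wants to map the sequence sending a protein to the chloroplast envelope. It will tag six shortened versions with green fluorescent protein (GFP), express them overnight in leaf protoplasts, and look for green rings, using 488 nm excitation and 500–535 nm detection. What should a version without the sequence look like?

Here too, a pattern within pigmented tissue stands in for a molecule, so the tissue can answer on its behalf. The ring corresponds to the flash, though chloroplasts interfere by emitting light. An untargeted version may still show rings, making an essential sequence seem dispensable.

Chloroplasts can outline themselves in green even though chlorophyll glows mainly red. The laboratory should view GFP-free cells at identical settings, then measure how quickly each ring's fluorescence decays. GFP typically takes 2–3 nanoseconds, and chloroplast background usually less, with references taken from the same cells. Separating the two by spectrum is an alternative. Only verified GFP rings should count as targeting.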